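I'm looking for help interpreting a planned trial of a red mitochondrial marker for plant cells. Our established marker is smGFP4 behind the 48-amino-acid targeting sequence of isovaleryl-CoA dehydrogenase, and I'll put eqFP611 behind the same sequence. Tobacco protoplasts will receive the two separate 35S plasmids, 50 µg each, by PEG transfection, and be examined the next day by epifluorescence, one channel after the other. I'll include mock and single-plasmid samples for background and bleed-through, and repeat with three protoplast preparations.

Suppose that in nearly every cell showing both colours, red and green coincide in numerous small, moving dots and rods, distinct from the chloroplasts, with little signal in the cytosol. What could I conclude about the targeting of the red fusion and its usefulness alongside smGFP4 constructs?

An N-terminal mitochondrial presequence is recognised by receptors on the outer membrane, and the protein behind it is threaded through the TOM and TIM channels as an unfolded chain. In the matrix, the presequence is removed and the protein folds and becomes fluorescent. Each molecule therefore needs its own targeting signal.

That bears on whether the red protein could simply be riding in with the green one. Piggyback import can happen in peroxisomes and nuclei, which accept folded complexes, but a complex would not survive passage into the mitochondrial matrix. Although eqFP611 forms tetramers with itself, it is only distantly related to jellyfish GFP and is not expected to pair with it. Your red-only samples will also show the pattern with no green partner present, so this possibility need not qualify your conclusion.

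The result you describe would show that the isovaleryl-CoA dehydrogenase sequence directs eqFP611 efficiently to mitochondria in tobacco protoplasts, and that the protein matures there well enough to image the next day. Coincidence with the established marker identifies the organelles, and their size, shape and movement agree. The low cytosolic signal and separation from chloroplasts indicate little mistargeting. With clean mock and single-plasmid controls, neither autofluorescence nor bleed-through explains the overlap. Occasional small offsets between red and green are expected, because mitochondria move between the two exposures.

You could also conclude that the two proteins can be expressed together and distinguished with your filters, without evident disturbance of either pattern. The red fusion would be a suitable mitochondrial reference for cotransfection with smGFP4-tagged proteins whose location you want to establish in these cells.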